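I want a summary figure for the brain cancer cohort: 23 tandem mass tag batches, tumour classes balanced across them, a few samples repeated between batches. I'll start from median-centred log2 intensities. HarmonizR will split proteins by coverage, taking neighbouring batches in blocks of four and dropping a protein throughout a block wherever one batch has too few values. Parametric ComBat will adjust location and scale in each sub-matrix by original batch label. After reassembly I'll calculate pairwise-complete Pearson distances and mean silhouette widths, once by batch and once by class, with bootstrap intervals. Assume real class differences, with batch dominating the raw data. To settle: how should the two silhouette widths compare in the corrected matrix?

ComBat estimates each protein's shift and spread in each batch, stabilises those estimates across proteins, and removes them. Blocking only determines which values enter a sub-matrix together. The original labels are kept, so the four batches in a block are still corrected individually, and balanced classes mean that little biology is removed with the batch means.

Could the dropped values leave enough batch effect to hide the classes? They become missing, so they carry no uncorrected signal into the distances. The losses also fall on patchily measured proteins, while well-covered proteins, which contribute to nearly every pairwise correlation, remain. Class differences would have to lie mainly in the discarded values for the ordering to change, which is unlikely for distinct tumour types.

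The batch silhouette should therefore fall to around zero or somewhat below, since each sample is compared with the nearest of 22 other batches. The class silhouette should rise to a positive, possibly modest, value. After correction, class should exceed batch, reversing the raw ordering.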